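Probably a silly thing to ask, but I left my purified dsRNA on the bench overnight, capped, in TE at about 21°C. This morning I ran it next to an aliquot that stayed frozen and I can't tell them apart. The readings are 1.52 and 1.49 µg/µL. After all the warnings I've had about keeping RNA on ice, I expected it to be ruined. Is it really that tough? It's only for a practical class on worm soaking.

Yes, it really is that tough, and your sample is fine to use. A night at 21°C in a capped tube of TE is no challenge for clean dsRNA. The gel is your best evidence, because degradation would show as a weaker band with a smear below it. The 2% difference between the readings is ordinary measurement variation, although absorbance alone wouldn't reveal damage, since fragments absorb too.

The warnings you've heard are mostly about single-stranded RNA and crude extracts, and your tube had three things in its favour:

- The double helix resists the common RNases, which much prefer single strands, and holds the backbone in a shape that makes spontaneous cleavage slow.
- The EDTA in TE binds the metal ions that promote cleavage, while the Tris keeps the pH steady.
- Purification removes nearly all the nucleases that make ice so important during an extraction.

There's no need to repurify it or run any more checks. Give the tube a quick spin to collect condensation, mix it and put it back at −20°C, or in the fridge if the class is within a few days. It can happily sit on the bench during the practical.

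I would split it into one aliquot per group and keep a spare, since a shared tube visited by many pipettes is more at risk than yours was last night. When you set up the soaking, give the control worms the same amount of TE so that the buffers match, and wash the worms well beforehand, because carried-over bacteria can bring nucleases with them.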